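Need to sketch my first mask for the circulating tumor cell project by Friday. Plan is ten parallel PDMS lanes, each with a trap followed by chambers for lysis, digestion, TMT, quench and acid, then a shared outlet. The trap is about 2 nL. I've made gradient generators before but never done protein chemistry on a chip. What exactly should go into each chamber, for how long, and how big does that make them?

I'd draw chambers of 4, 4, 4, 5 and 19 nL after the 2 nL trap, giving 38 nL per lane. Each addition pushes the contents into the next empty chamber, so the reaction occupies all those opened so far. Treat the following as starting conditions to test on a cell line.

Wash the trapped cell with PBS, then add 4 nL of 0.15% dodecyl maltoside in 100 mM HEPES or TEAB, pH 8.5, and heat at 70 °C for 15 minutes. Cool, add 4 nL of 50 ng/µL trypsin/Lys-C in the same buffer, and digest for three hours at 37 °C. Skip reduction and alkylation. Keep Tris out until the quench, since it consumes TMT.

At room temperature, add 4 nL of 10 mM TMT in the same buffer with 10% acetonitrile for an hour. Follow with 5 nL of 200 mM Tris, pH 8 (about 50 mM final), mixing for an hour, then 19 nL of 10% formic acid (5% final) for five minutes once mixed. Tris replaces the usual hydroxylamine, which can produce bubbles and darken PDMS channels when followed by formic acid. Flush each lane with about a microliter of 0.1% formic acid containing 0.02% dodecyl maltoside into one low-bind vial.

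At 50 µm deep and 200 µm wide, the 4 nL chambers are 400 µm long, the quench chamber 500 µm and the acid chamber 1.9 mm. Valve crossings need a separate mask for rounded channels, about 100 µm wide and 10 to 15 µm high. Give every lane its own TMT inlet and an outlet valve so tags cannot mix before quenching. Add a waste bypass for priming each reagent and a peristaltic mixing loop, counting its volume in the total, because diffusion along the lane is too slow.

PDMS loses water and acetonitrile quickly, so humidify the chip, fill control lines with water, and avoid neat acetonitrile. Dilute and load TMT just before use, since it hydrolyzes. Run the whole sequence without cells first to check for shrinkage, bubbles, darkening and leached silicone. Add an unlabeled peptide after the quench, and quench longer if it acquires tags. I'd also draw an optional outlet on each lane after digestion, so you can label off the chip without a new mask.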